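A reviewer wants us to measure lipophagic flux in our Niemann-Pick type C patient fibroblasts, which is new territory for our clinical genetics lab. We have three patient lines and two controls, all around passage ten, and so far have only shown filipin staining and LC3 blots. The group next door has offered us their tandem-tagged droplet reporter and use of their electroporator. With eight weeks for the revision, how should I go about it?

I'd accept the reporter and pair it with a simple droplet clearance assay, since altered lysosomal pH or slow degradation in NPC cells can distort red-only counts.

1. In weeks 1 and 2, expand and mycoplasma-test all five lines. Optimise electroporation on one control and one patient line, starting with a dermal fibroblast programme, 500,000 cells and 2 µg endotoxin-free plasmid.

2. Pilot in week 3. After 24 to 48 hours' recovery, load overnight with 200 µM BSA-bound oleate, wash, and chase for 24 hours in complete or serum-free medium. Include 100 nM bafilomycin for the last four to six hours to confirm that red-only signal depends on acidity.

3. In weeks 4 to 6, run three independent experiments at matched passages. Image live, because fixation can revive GFP, and score the red-only fraction blind in about 30 cells per condition.

4. Alongside, measure BODIPY 493/503 droplet area in untransfected cells before and after the chase, with and without 10 µM Lalistat 2. The difference estimates lysosomal breakdown, though Lalistat can also inhibit neutral lipases.

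5. Keep weeks 7 and 8 for analysis and writing, treating each donor as the biological replicate.

If electroporation is still poor by week 3, use lentivirus if available, or rely on clearance plus droplet and LAMP1 colocalisation. Use one serum lot throughout, as its LDL content affects cholesterol storage.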